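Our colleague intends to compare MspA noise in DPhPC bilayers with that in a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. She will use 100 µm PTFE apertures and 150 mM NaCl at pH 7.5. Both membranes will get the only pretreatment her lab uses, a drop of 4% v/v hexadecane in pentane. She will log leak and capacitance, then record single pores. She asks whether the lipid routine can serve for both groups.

It can. The detail to examine when a lipid routine is transferred to this blend is the oil on the aperture. A 1:1 hexadecane/silicone mixture, at 2% in pentane, gives good DPhPC membranes but leaky hybrids. Whether that reflects the silicone or the smaller dose of hexadecane remains open. Neither possibility touches her plan, because her lab already uses 4% hexadecane alone, and both kinds of membrane seal with it.

She should apply her usual drop, allow about two minutes for the pentane to evaporate, and fold the hybrids from the 1:1 w/w blend at 5 mg/mL in pentane. Her routine checks are also appropriate. A leak under about 10 pA at 100 mV is a sensible target before MspA goes in, and the capacitance will help her reject apertures that are merely plugged with oil.

Sharing one pretreatment also keeps the oil from becoming an extra variable in the noise comparison. There is no reason to add a screen of oils, and I recommend that she proceed as written.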